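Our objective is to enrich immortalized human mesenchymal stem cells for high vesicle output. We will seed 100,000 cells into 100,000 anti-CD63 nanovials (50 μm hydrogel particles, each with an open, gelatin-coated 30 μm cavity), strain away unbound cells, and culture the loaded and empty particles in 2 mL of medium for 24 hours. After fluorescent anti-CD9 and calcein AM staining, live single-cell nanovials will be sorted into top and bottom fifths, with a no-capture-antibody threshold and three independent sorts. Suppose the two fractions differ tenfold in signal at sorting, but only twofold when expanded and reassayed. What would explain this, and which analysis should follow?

Your sort selects on a single 24-hour measurement, which combines each cell's lasting secretion rate with its cell-cycle stage, size, recent handling, nanovial capture capacity and measurement noise. The extreme fifths are enriched for all of these, but only the heritable part survives expansion.

Vesicles could escape and land in neighbouring nanovials. To explain the shrinkage, though, that transfer would have to vary between particles by an amount comparable to their own cells' signal. A vesicle released inside a cavity is close to a dense capture surface, whereas one that escapes is diluted and shared among many particles. Transfer should therefore add a modest, fairly even background, which would compress the initial difference. Your co-cultured empty nanovials measure it directly.

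Anti-CD9 will also stain the cell itself. This would matter if cell staining rivalled the captured-vesicle signal, but cell-loaded nanovials without capture antibody account for it, so make sure those set your threshold. A few images should confirm that the bright events have signal lining the cavity.

The likeliest explanation is regression towards the mean, with transient secretion states relaxing and a real, smaller heritable difference remaining. Twofold across three sorts would be successful enrichment. For each sort, compare the background-corrected log ratio of high to low at reassay with that at selection. Here log 2 divided by log 10 suggests that roughly 30% of the selected separation persisted. Use your existing data to confirm that empty nanovials sit well below loaded ones, and that signal is not simply tracking calcein intensity. Then follow both fractions and unsorted cells over several passages, measuring vesicles per cell in conditioned medium at matched density. A plateau near twofold would indicate a stable trait, while continued convergence would indicate a slowly fading state that needs periodic re-sorting.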